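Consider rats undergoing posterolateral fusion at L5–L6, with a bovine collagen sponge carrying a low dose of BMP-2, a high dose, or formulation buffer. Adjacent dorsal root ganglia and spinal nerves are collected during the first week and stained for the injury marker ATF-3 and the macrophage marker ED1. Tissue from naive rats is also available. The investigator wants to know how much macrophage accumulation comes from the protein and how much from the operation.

Add animals that undergo the same exposure but receive no implant. The reason follows from what contributes to each group's mean ED1-positive cells per area.

Let B be baseline, S the increment from surgery, C the further increment from the soaked sponge, and D the further increment from a given dose. C belongs in the model because macrophages clear collagen, and their recruitment can extend to neural tissue that the sponge probably does not contact.

Naive = B

Buffer = B + S + C

Drug = B + S + C + D

Drug minus buffer yields D, but buffer minus naive yields S + C. Calling that difference surgical assumes C is zero. ATF-3 cannot justify the assumption, because it can rise equally with or without a sponge while macrophage numbers diverge.

The added group supplies B + S. Hence S = surgery alone − naive, and C = buffer − surgery alone. Evaluate these separately for ATF-3 around day 1 and ED1 around day 7, counting macrophages in both ganglion and nerve.

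C combines collagen and buffer effects. Its size is poorly established, so measure it for your product.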